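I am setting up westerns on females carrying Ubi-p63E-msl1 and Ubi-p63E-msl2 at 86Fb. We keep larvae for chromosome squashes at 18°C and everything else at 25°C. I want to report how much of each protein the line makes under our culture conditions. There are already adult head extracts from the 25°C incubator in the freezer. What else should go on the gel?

The essential addition is female third-instar salivary glands from both incubators. Provisionally expect more of both proteins at 18°C. Although GAL4/UAS usually weakens in the cold, this promoter and protein pair can go the other way, so warm-reared heads cannot stand in for your squash material.

1. Set up several independent rearings at each temperature, keeping the genotype identical.
2. Load the glands alongside wild-type male glands and a twofold dilution series. Probe for MSL1, MSL2 and a loading control.
3. Using bands in the linear range, work out R = (target/control at 18°C) / (target/control at 25°C).
4. Calculate a confidence interval for log R across rearings. A lower limit above zero supports a rise, while R near one argues against a meaningful dosage difference.
5. Report abundance separately for each temperature, and confirm your key staining result at 25°C before linking it to the other assays.

The effect rests on narrow evidence and has no established fold change, so use your own estimate.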